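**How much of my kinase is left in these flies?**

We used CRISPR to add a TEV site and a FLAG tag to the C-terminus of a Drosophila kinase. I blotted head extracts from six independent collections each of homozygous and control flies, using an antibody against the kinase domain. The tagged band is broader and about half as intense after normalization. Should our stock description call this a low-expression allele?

**Best answer**

Cut the tag off before deciding. Even a short tag can spread a band and weaken its signal when the amount of protein is normal. Further collections would just repeat that bias.

Make unheated extracts without SDS or cysteine-alkylating inhibitors so that TEV stays active. Divide each extract, controls included, between a TEV tube and a buffer-only tube. Try 1 µg of enzyme per 50 µg of protein at pH 8 with 1 mM DTT, keeping both tubes at 30°C for an hour. Digestion is complete when the kinase loses its FLAG signal and forms one band near the control position.

Then denature, blot all four conditions together with your kinase antibody, and measure each whole band against loading. Make sure TEV has left the control signal unchanged.

Your abundance estimate is the digested tagged mean divided by the digested control mean, with a confidence interval across collections. Recovery to about one points to a detection artifact, while a persistently low ratio suggests real loss. Check by immunostaining before labeling the stock.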